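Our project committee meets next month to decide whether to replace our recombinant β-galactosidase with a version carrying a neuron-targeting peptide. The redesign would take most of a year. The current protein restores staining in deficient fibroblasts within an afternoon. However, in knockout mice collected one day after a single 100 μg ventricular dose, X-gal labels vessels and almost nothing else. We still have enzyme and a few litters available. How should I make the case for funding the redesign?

Ask the committee to base its decision on one more experiment, because your slides look just as they might with a protein that works. Neuronal staining lags well behind uptake in a dish. Expect mostly perivascular color on day one, with hippocampal neurons becoming visible around day two.

Give the existing protein at the same dose, and harvest most animals at 48 hours. Keep the rest until 72 to 96 hours, since the evidence on onset is sparse and your preparation could be slower. Process wild-type and uninjected knockout sections in the same batch, and record separate scores for vessels and neuronal layers.

Also run a Western blot on spare tissue. A predominant band about 20 kDa below the injected precursor supports delivery to lysosomes, although it cannot tell you in which cells.

If neurons stain, the claim that the protein cannot reach them no longer supports a redesign. If they remain blank through the later harvest while the controls behave properly, you have grounds to investigate dose and uptake.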